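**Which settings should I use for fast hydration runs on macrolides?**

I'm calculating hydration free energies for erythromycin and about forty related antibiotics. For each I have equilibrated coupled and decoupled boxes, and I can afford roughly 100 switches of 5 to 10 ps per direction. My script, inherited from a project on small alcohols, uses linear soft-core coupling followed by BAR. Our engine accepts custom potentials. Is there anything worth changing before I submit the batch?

**Accepted answer**

Yes, try enveloping distribution sampling (EDS) on top of your soft-core terms. A small alcohol displaces only a few waters, whereas a macrolide displaces dozens. On a fast linear ramp they remain inside the solute too long and are ejected irreversibly, which erodes the overlap BAR needs.

The essential ingredients are **negative s and an offset that moves**. Don't copy the positive s and fixed offset from ordinary EDS inputs, which favor whichever state is already lower in energy and can create barriers.

Do this for every compound, calling the decoupled state A and the coupled state B.

1. Leave soft-core Lennard-Jones and electrostatics enabled.
2. Evaluate ΔU = U_B − U_A in both boxes, exactly as the switching code defines it. Record each mean μ and standard deviation σ, and make sure near-singular clashes aren't controlling them.
3. Let the offset follow E(λ) = (1−λ)μ_A + λμ_B.
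4. Calculate s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), with α = −10 initially.
5. Enter U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]. Whenever leftover water holds ΔU above E, this couples the solute more strongly and clears the space sooner.
6. Sweep λ at constant speed in each direction. Your work accumulator must include the changing offset.
7. Run BAR, then add E(1) to the A-to-B value to undo the endpoint shift.

Before submitting everything, pilot a few α values alongside your old script and compare (⟨W_forward⟩ + ⟨W_backward⟩)/2, where lower is better. Near zero, α just reproduces linear coupling, while very negative values squeeze the intermediate distributions too tightly. The pilot matters because this hasn't been established across force fields.

I'd use your full 10 ps, and go longer wherever the forward and sign-flipped backward histograms hardly touch. EDS won't make 1 ps switches trustworthy.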